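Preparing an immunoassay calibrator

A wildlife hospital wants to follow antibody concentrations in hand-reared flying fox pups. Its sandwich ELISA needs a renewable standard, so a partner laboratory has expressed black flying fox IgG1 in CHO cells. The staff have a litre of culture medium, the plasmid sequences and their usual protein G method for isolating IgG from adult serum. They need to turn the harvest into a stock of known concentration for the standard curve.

Every reported concentration will depend on the purity and integrity of this stock, so begin by choosing its resin. Copying the serum method overlooks a useful option. Although flying fox serum IgG prefers protein G, recombinant black flying fox IgG1 also purifies on protein A, typically with gentler elution. A single antibody's binding follows its own subclass and Fc contact residues, and need not match that of a mixture.

Confirm that the plasmid encodes IgG1. For an untested subclass, first compare its CH2–CH3 resin contacts with those of human IgG1. Capture the IgG1 on protein A, wash at pH 7.4, elute at pH 3.0, neutralise immediately and exchange into PBS. Recovery is not guaranteed, so check the flow-through and change resin if much intact antibody passes an underloaded column.

Verify both chains on a reducing gel and an IgG-sized peak by size exclusion. Divide absorbance at 280 nm by the sequence-derived extinction coefficient and path length to obtain concentration. Finally, confirm that your anti-bat reagents recognise this standard, and report results as IgG1 equivalents.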